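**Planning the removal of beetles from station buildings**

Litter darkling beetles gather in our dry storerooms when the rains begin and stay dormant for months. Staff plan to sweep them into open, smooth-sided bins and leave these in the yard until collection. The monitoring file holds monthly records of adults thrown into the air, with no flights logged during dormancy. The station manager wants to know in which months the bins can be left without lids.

Open bins will hold only beetles that cannot fly, and these records do not establish that. Dormant darkling beetles may ignore tossing yet take off to escape wetness, so a shower could send them out of the bins. Keep lids on while you check.

1. Stand an earthen tile in a plastic tray, clear of the sides, and half cover it with water. The moat blocks escape on foot.
2. Put about 20 randomly collected beetles on the wet, exposed surface. Wetness gives them the motive that tossing lacks.
3. Watch for a fixed period, set well beyond the slowest takeoff in a pilot, so that slow starters count.
4. Report fliers out of the number tested. List any that enter the water separately, since they have neither flown nor stayed.
5. Repeat monthly until after arousal, because ability may change.

Require lids in every month with any flight. A month without flight does not by itself justify removing them, because the method rests on one species and misses an unknown share of fliers.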